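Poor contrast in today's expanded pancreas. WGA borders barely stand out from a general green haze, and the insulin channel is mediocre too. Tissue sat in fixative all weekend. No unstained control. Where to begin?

Start with the weekend fixation, which can both raise green autofluorescence and mask insulin epitopes.

Image an unstained, unexpanded offcut beside a stained one. If the unstained piece glows similarly, suspect autofluorescence. If it's dark, suspect excess WGA or signal lost during expansion. With no spare tissue, check an unused channel for the same haze.

For today's gel, try three 30 minute washes in PBS with 0.1% Triton, then expand again. Improvement points to unbound label.

For the remaining tissue, try fresh 0.1% sodium borohydride for 10 minutes and citrate retrieval (pH 6, 95 °C, 20 minutes) before staining. Move WGA to a red dye such as CF633, at about 5 µg/mL.

If contrast stays poor, fix fresh pancreas overnight in 4% PFA at 4 °C, and keep one section unstained. WGA has few lysines and may anchor poorly, though not always, so compare total signal before and after expansion. If it drops, try biotinylated WGA and acrylamide-modified streptavidin before gelation, then biotin-coupled dye after digestion.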